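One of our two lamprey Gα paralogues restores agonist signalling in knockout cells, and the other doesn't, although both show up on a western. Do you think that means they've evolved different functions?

Not yet. A western shows that both proteins are made, but the silent one may be misfolded, mislocalised or poorly matched to your receptor or readout. I'd check these in order:

- It may couple poorly to that receptor. Compare the C-terminal residues and try other receptors, ideally a lamprey one.
- It may need folding help. Cotransfect RIC-8A (RIC-8B for Gαs), titrate the DNA and compare membrane fractions. Also try RIC-8 and extra receptor together, since nematode Gαq can need both. That varies between labs and may not apply to lamprey, so check against the same mix without Gα.
- A tag or cloning error may have disabled it. Resequence and test it untagged.

The quickest discriminator is to make both constitutively active, using the equivalent of Gαq Q209L. If both signal, suspect receptor coupling. If one stays silent, check folding and other effectors, or test activation directly by BRET. Divergence becomes convincing when both demonstrably work but prefer different partners at matched expression.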